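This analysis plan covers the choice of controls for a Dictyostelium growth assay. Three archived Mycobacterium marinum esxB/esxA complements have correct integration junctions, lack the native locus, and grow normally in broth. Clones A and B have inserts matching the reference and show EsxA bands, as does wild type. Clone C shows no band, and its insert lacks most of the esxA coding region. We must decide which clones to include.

Most people would first drop the clone with no band, and here that is right. A blank lane misleads when a genetically correct complement makes too little EsxA to detect but enough to support growth. Clone C has lost most of the gene, so it cannot make even a trace of intact protein.

We will exclude C and test A and B beside wild type and the deletion mutant in three independent experiments. For both clones, we will report (complement − mutant)/(wild type − mutant), using fluorescence fold change at 72 hours.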